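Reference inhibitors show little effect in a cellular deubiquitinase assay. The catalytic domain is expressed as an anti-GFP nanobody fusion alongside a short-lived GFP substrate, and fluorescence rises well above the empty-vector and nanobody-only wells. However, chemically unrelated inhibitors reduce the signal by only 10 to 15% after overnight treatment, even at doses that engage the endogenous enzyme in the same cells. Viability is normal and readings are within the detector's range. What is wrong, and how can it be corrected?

Most likely, the fusion binds so tightly that it stabilises GFP without catalysis, perhaps by shielding it. Nanobody alone underestimates this background, so test a catalytically dead fusion at matched expression.

If that is nearly as bright, weaken the nanobody with one interface mutation, such as R35Q in vhhGFP4. This works for USP7 and USP28, but confirm that your active fusion now outshines both dead and untethered enzyme and responds to inhibitors.

If the original dead fusion is dim, overexpression may be saturating the assay. Titrate the fusion plasmid down over a hundredfold range, holding substrate and total DNA constant. Choose a level giving roughly half-maximal rescue, and add inhibitors at transfection or induction, before GFP accumulates. A weak or inducible promoter helps maintain that level.

If rescue is catalytic but remains resistant at low expression, check engagement of the fusion itself by competition with a ubiquitin activity probe. The isolated domain may lack regions needed for inhibitor binding, in which case use the full-length enzyme.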